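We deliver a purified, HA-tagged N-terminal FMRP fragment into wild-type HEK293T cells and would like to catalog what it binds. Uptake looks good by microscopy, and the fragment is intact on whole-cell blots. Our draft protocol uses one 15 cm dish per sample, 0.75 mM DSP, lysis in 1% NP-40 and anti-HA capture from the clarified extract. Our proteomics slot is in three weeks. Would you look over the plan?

Lower the DSP to 10 µM, applied in PBS for 30 minutes at room temperature. At 0.75 mM, expect most of your fragment to be lost during clarification, probably trapped in crosslinked RNA-protein networks. Its soluble range is roughly 1–10 µM, so even a tenfold cut could fall short.

This week, bracket that choice with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, using fresh 100× stocks in dry DMSO. Match the cell density and volume to your final samples. Stop with 20 mM Tris, pH 7.5, for 15 minutes before lysis. Blot reduced, cell-matched pellets and supernatants for HA and endogenous FMRP, and select the highest concentration before either insoluble-to-soluble ratio clearly exceeds that of untreated cells.

Next week, verify bait enrichment and look for larger species on a non-reducing gel. Compare FMRP recovery with an uncrosslinked capture too, because the gain from such light crosslinking is not established.

Then submit at least triplicates, with equally crosslinked cells given no fragment as controls. Your catalog may include indirect and RNA-mediated partners.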